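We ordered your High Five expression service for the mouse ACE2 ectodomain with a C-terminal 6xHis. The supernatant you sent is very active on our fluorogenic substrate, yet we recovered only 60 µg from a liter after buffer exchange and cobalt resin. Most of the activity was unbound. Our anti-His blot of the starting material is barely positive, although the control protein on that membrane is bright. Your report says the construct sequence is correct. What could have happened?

Most likely, the His tag was removed during culture, leaving active ACE2 that cannot bind cobalt. ACE2 is a carboxypeptidase, and the human ectodomain can trim its own C-terminal tag. Mouse ACE2 in High Five may do likewise, though other proteases could be responsible. A merely hidden tag should still show on a denaturing blot.

Keep the unbound fraction cold, and blot it beside your eluate with anti-His and an antibody recognizing mouse ACE2. Strong ACE2 with weak His signal supports clipping, even at apparently full size. If both are weak, expression may simply be low, so compare activity per microgram of eluate with total starting activity to estimate how much was there.

You can recover untagged enzyme by anion exchange at pH 8, then gel filtration, following activity and avoiding EDTA.

For a repeat, I'd suggest we either move the tag to the mature N-terminus or, if a monomer will do, truncate at residue 615, checking tag retention in a pilot. Harvesting at 48 hours with EDTA-free inhibitors including E-64 limits other proteases, but won't prevent self-trimming during culture.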